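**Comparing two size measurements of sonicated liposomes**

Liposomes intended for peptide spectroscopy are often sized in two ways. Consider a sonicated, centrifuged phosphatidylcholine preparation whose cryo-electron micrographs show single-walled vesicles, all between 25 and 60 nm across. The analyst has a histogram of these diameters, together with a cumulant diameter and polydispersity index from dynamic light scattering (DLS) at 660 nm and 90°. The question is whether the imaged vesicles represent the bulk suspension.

Before translating counts into scattered intensity, locate the sample on the scattering curve. For thin shells under these conditions, brightness rises until about 225 nm and falls to nothing near 350 nm. Larger, extruded vesicles sized by particle tracking often straddle that region, and tracking may also miss the faintest ones. Conversion then tends to understate their spread, and the original number distribution makes the better cross-check.

The present population stops at 60 nm. Across its whole range, the shell form factor stays within about 10% of unity, so brightness grows almost as the fourth power of diameter and the upper tail is retained. The conventional conversion is appropriate.

Give each bin the weight wᵢ = Nᵢdᵢ⁴[sin(qdᵢ/2)/(qdᵢ/2)]², where Nᵢ is its count, dᵢ is its mid-bilayer diameter and q = 0.018 nm⁻¹. Using outer diameters Dᵢ, predict the cumulant diameter as Σwᵢ/Σ(wᵢ/Dᵢ). The weighted variance divided by the squared weighted mean gives a rough counterpart to the polydispersity index. If DLS reads substantially higher, look for aggregates or larger vesicles that the images missed.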